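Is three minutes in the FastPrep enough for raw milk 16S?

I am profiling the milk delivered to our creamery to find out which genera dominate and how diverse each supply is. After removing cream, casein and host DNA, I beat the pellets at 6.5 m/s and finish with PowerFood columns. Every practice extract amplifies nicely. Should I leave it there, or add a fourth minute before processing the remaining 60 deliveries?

Treat the pellets with lysozyme and mutanolysin, followed by proteinase K, before they reach the FastPrep. Mechanical lysis by itself tends to shortchange Streptococcus and Staphylococcus and depress Shannon diversity. Your PCR cannot warn you, since DNA from the other organisms amplifies perfectly well.

Use 100 U mutanolysin in 450 µL MBL, with lysozyme at a final 25 µg/mL (one reasonable interpretation of the published amount). Allow half an hour at 37 °C, then half an hour at 55 °C with 10 µL proteinase K (12.5 mg/mL), both at 350 rpm. Follow with ten minutes at 70 °C. Keep your beads and columns, which help yield in low-count milk.

As for extra beating, let a whole-cell mock decide. It should contain both those genera, Gram-negatives and Corynebacterium, which gentle beating can under-recover. Test ten seconds at 4 m/s alongside six half-minute bursts at 6.5 m/s and pick whichever best reproduces the stated proportions.

Not every lab sees the same benefit. Confirm yours by splitting a delivery into replicate digested and undigested extractions and comparing genus shares and diversity.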